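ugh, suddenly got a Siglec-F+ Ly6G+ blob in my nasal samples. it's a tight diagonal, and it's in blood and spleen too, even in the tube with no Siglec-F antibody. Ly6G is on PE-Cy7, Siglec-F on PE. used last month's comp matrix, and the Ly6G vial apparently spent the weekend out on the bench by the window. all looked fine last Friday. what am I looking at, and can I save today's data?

That's almost certainly degraded PE-Cy7. Light and warmth damage the tandem, so it emits in the PE channel and ordinary neutrophils look Siglec-F positive, even without that antibody.

Today's data are probably recoverable:

- Make a PE-Cy7 single stain from the same damaged vial, matching the samples' handling and instrument settings. Run fresh controls for the other colours and recalculate the matrix.
- Apply it to your tube without Siglec-F. If the diagonal collapses into the PE negatives, use that tube to set the gate.
- Expect extra spread in PE. Total neutrophils and bright eosinophils should be usable, but dim Siglec-F on neutrophils may not be.

If that subset matters, stain any leftover unstained cells with fresh antibody. Replace the vial, but keep it until you've made the control.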